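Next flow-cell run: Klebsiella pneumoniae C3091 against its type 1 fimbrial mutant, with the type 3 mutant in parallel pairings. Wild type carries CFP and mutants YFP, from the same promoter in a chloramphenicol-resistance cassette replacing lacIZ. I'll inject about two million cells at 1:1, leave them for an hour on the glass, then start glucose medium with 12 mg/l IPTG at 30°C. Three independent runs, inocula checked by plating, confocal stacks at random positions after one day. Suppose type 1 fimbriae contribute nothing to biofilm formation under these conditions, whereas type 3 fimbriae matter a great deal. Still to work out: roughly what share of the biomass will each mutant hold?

We start with about a million cells of each colour, with plating confirming the ratio. During the static hour, each cell either attaches or stays suspended. Once flow starts, loose cells leave, and the same choice faces every daughter cell afterwards. Our final biomass thus reflects attachment, growth and retention. The type 1 mutant still has type 3 fimbriae and should keep pace at every step, while the type 3 mutant should lose cells to the effluent throughout.

Could the wild type hold on to that mutant for it? Some cells will be trapped in its microcolonies. But fimbriae stay anchored to the cell that makes them, and microcolonies grow largely from their own founders. Trapping should leave a residue of mutant cells, far short of restoring parity.

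Could the label decide the contest? Both strains carry nearly identical proteins, expressed from the same promoter at the same locus, with the same resistance marker and lac deletion. Turning 50:50 into 25:75 over roughly ten generations would require about a 12% advantage per generation, which is implausible for that difference in tags. A percent or two would move us only a few points.

Finally, we turn cells into fluorescent voxels. Both strains receive the same IPTG, and both proteins need oxygen to mature, which a day-old biofilm under flow should mostly supply. CFP is dimmer and fades more with depth, so we set thresholds for each channel using single-colour samples. Remaining bias might shift an even split modestly, but should not conceal a severalfold deficit.

We should therefore expect the type 1 mutant to hold about half the biomass, in patches interspersed with wild type. The type 3 mutant should be a small minority, as a rough estimate a tenth or less, mostly scattered or trapped cells. Its exact share depends on how severe the retention defect is.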